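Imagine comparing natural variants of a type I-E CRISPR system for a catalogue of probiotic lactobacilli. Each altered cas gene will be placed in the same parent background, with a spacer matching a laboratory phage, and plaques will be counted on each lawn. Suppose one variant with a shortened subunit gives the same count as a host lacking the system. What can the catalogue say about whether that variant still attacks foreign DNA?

A plaque count records whether phage spread visibly, and weak interference can leave that count unchanged. In E. coli type I-E, a variant lacking Cas6e can give no plaque protection yet cut target-plasmid transformation about tenfold. Whether lactobacilli behave likewise is unsettled, so treat this variant as unresolved.

Transformants offer another measure. Their number is approximately N = D × C × P × S, where D is DNA mass, C is competence, P covers plasmid effects unrelated to targeting, and S is the fraction surviving interference.

Dividing by D gives efficiency, E. Using one batch of cells cancels C. An escape plasmid, differing from the protospacer-and-PAM target by one mutation that abolishes targeting, shares P and has S = 1. Therefore S = E(target)/E(escape). Empty vector reveals any nonspecific effect of the insert.

Electroporate all three separately into variant and parent with their cas genes expressed, select, and repeat at least three times. The parent should restrict the target, and escape should match empty vector. With those controls working, catalogue the variant as still interfering if S is reproducibly below one, and as having no detectable interference otherwise.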